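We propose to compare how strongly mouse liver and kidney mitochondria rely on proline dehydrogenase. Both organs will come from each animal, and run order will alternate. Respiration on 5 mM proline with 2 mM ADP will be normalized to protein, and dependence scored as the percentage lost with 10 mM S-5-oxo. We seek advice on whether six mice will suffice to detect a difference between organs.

Variation among mice is the obvious worry, but taking both organs from each largely deals with it. What concerns me is that the score blends two quantities: how much the enzyme does, and how well the blocker stops it. If the second varies between the groups compared, replication only makes a misleading difference more convincing.

It does vary here. S-5-oxo at 10 mM lowers proline-driven respiration in mouse liver mitochondria while barely touching that of kidney. Nobody knows why, and the finding rests on one laboratory's work. Six mice could well give a significant contrast, with kidney wrongly scored near zero.

Kidney's resistance is no evidence against proline dehydrogenase, because another inhibitor, tetrahydro-2-furoic acid (THFA), reduces respiration in both tissues. Before fixing the sample size, pilot THFA at 2, 5 and 10 mM, holding the competing proline at 5 mM. Verify those doses by assaying the enzyme in permeabilized mitochondria from each organ, where the highest should remove over 80% of activity. Then redefine the score using THFA, and calculate animal numbers from the spread of the paired differences.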